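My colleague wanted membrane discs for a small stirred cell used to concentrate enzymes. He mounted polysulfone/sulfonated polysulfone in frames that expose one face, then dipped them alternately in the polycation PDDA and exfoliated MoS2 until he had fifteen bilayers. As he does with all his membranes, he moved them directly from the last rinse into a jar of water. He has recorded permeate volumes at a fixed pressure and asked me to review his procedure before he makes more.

The change that matters most is a short drying step before the jar. His habit is understandable, since drying can restack MoS2 and collapse support pores. But a fresh coating held only by electrostatic attraction can lift off this support in water, and a frame secures only the edges. His volumes may therefore describe partly uncovered discs.

I recommend making the next batch this way.

1. Replace free PDDA, if possible, with PDDA-functionalized reduced graphene oxide of about the same sheet size as the MoS2. Free polymer seems to leave aggregates that restack and loose regions that swell in salt, which matters in enzyme buffers.
2. Dip for about 15 minutes per layer at 0.5 g/L and pH 7, rinsing every time.
3. Stop at about nine bilayers, because films begin to delaminate past roughly twelve.
4. After the last rinse, heat the discs at 60 °C for 10 minutes. Take them out promptly, since a fully dehydrated support loses its permeability.
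5. Put them in storage water only after that.

He should expect to give up about a fifth of the permeability with the nanosheet polycation, or about two fifths with free PDDA.

The case for better adhesion rests on appearance, with one support type and one drying condition, so he should check it in his frames. He can soak heated and unheated discs and look for floating brown film or bare spots. He should also calculate volume/(area × time × pressure) for coated and uncoated discs, each with and without heating. A drop larger than the uncoated support's points to restacking. The gentlest drying that stops peeling is the one to keep.

Finally, fast flow cannot establish that a coating is present. He should measure steady-state polyethylene glycol rejection before and after storage, and look for detachment before attributing any fading or leakage to oxidation.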